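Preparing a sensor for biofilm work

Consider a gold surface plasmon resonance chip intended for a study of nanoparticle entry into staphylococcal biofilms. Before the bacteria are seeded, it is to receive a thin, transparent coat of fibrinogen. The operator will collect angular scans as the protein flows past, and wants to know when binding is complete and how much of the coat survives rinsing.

Use the shift in resonance angle. Early angle readings become misleading when coated ceria-silica particles are added to an established biofilm, where the angle falls for hours whatever their charge and minimum reflectivity separates them sooner. This step involves only a clear protein layer, which barely scatters or absorbs light, so the angle tracks bound mass. Record a buffer baseline, introduce the protein, wait for a steady angle, and rinse with the same buffer. Take the plateau as the end of binding, and report the rinsed angle minus the baseline as the measure of retained protein.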